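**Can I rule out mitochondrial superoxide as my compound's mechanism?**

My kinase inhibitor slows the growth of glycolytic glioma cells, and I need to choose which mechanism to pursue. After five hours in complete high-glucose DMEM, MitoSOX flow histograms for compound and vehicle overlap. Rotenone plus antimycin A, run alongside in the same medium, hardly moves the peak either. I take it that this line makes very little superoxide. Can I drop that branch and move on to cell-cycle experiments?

**Best answer**

Glycolytic cancer cells can stay near baseline MitoSOX fluorescence through hours of respiratory inhibition as long as they have glucose, probably because it supplies ATP and NADPH for antioxidant defense. Your run therefore hasn't shown that it can detect an increase, and you need that before dropping anything.

Give the control inhibitors without glucose. Neither treatment may do much alone, but together they can produce a large shift. Extra antimycin is unlikely to help.

Rinse twice with warm PBS, then add glucose-free DMEM containing normal glutamine and cystine, dialyzed serum, 0.5 µM rotenone and 100 µM antimycin A. Try 1–10 µM antimycin too, keeping the lowest effective dose. After 4–6 hours, stain for 30 minutes with 5 µM MitoSOX in glucose-free buffer, wash, and promptly measure live cells using a viability dye.

Labs disagree on this effect, so test vehicle and inhibitors with and without glucose. Once the control works, repeat your compound in its original medium. A flat result then supports no detectable increase at that dose and time.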